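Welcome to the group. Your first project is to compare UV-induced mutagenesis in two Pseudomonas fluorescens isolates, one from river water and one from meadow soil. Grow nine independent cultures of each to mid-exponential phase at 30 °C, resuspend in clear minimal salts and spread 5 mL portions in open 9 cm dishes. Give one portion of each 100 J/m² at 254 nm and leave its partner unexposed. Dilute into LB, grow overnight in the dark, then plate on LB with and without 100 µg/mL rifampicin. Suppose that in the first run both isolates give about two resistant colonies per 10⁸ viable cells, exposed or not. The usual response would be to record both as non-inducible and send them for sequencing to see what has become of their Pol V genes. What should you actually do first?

Two resistant colonies per 10⁸ cells is a plausible spontaneous frequency, so the rifampicin selection appears to work. Nine cultures guard against jackpots, overnight growth allows resistance to be expressed, and darkness limits photoreactivation. Open dishes and a layer of clear salts less than a millimetre deep leave little scope for shielding. None of these readily explains the result.

What has not been measured is what the exposure did to the cells. Viability is counted only after overnight growth, when a culture founded by a few survivors can look just like one that was barely harmed. Calling the isolates non-inducible assumes both that they were damaged and that enough survived to carry induced mutants forward.

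For P. fluorescens, 100 J/m² could be a severe dose. As an illustration, if 10⁸ cells were transferred and one in 10⁴ survived, the culture would start from 10⁴ cells. Even an induced frequency of 10⁻⁶, fifty times the background, would then put a mutant in only about one culture in a hundred. The rest would regrow and acquire spontaneous mutants, giving roughly the frequency observed. A weak lamp could produce the same flat result for the opposite reason. Neither explanation is established, but either would affect both isolates without any defect in Pol V, and sequencing could not distinguish them. Nor would the presence or absence of those genes validate the assay.

The first step should therefore be a survival curve for both isolates, using the same setup at, for example, 0, 5, 10, 20, 50 and 100 J/m², with dilutions plated immediately and incubated in the dark. The mutagenesis can then be repeated at a dose leaving roughly 10 to 50% alive, transferring at least 10⁷ survivors per culture. Whether the isolates are inducible remains open, but there is high confidence that this run cannot justify recording them as non-inducible, and sequencing should wait.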